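This method is for trapping volatile terpenes in a dodecane overlay when cyanobacteria grow on urea as their only nitrogen source. In limonene-producing Cyanothece PCC 7425, adding dodecane at inoculation reduces both growth and recovered product in dilute urea cultures, although the same overlay barely affects growth on nitrate. Waiting 72 hours lessens the harm, but still expect at most about half the nitrate yield.

The delay may help because the culture is denser when it meets the solvent, though it could instead work by giving cells time to acclimate to urea. Why urea increases sensitivity is unclear, and the remaining yield gap could come from dodecane or from urea itself.

For this strain, grow urea cultures as follows.

1. Prepare nitrate-free medium. One suitable recipe is BG-11 without nitrate, containing 3.78 mM sodium carbonate and supplemented with 9.52 mM sodium bicarbonate and 2.92 mM calcium chloride.
2. Wash nitrate-grown cells twice in nitrate-free medium and inoculate at an OD750 of 0.15 with 1 mM urea and no overlay. Shake at 30°C under 18.75 µmol photons/m²/s.
3. Add 20% (v/v) dodecane at 72 hours.
4. Feed urea in small doses, for example another 1 mM on days 4 and 8. Single doses above 2 mM shorten healthy growth and lower biomass.

The benefit of waiting holds for shake flasks of this strain freshly moved from nitrate to urea at this density, and 72 hours is a working delay rather than a known optimum.

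For another strain, medium, solvent or inoculum, compare overlays added at inoculation, at 72 hours and never, alongside controls given 2 mM nitrate per 1 mM urea. The overlay-free flasks separate solvent inhibition from poor growth on the medium itself. Choose the timing by total product recovered per culture volume, since yield per cell can hide lost growth.

Add the overlay at inoculation wherever it leaves growth largely unaffected, as it does for this strain on nitrate. For dilute cultures of this strain on urea, wait 72 hours by default.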